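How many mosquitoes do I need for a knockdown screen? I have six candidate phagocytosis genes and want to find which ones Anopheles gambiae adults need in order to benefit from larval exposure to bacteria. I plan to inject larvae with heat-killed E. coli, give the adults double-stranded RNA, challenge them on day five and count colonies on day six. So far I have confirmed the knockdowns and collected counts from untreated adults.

Change the larval injection before choosing a sample size. Your screen looks for loss of protection, and heat-killed E. coli will probably give you none to lose. All six genes could look irrelevant however many mosquitoes you used.

Use a fresh, living, tetracycline-sensitive culture, delivering roughly 34,000 colony-forming units in 69 nL to the mesothorax early in the fourth instar. Expect adult burdens to fall by more than half. Challenging with a resistant strain and plating on tetracycline keeps larval survivors out of your readout.

Pilot this beside no injection, sterile LB, your killed preparation and undegradable 1 µm carboxylate-modified beads. Run three independent batches with at least ten adults per treatment and sex. The stimulus seems to have to remain through metamorphosis, although support for that is narrow. If beads work and killed cells fail, your colony fits that explanation.

Then use the pilot's effect and variance to size the screen for the interaction between larval treatment and knockdown. Also check unchallenged adults for surviving bacteria and raised hemocyte numbers. Either finding means you are studying transstadial immune activation and should not claim strict priming.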